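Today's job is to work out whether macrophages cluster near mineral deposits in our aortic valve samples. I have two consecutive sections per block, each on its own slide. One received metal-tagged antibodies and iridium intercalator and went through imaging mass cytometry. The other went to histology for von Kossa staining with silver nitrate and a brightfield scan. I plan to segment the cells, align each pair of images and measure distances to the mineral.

The silver and iridium are on different slides. I would worry if silver nitrate had followed the intercalator on the same section, where they can form shared flakes and put false nuclei into the iridium image. In that case I would prepare a new section without silver.

Here the reagents never met, so I can proceed as planned. I will segment using iridium and the antibody channels, register the von Kossa scan by tissue landmarks, and measure the distances, allowing for the small mismatch between consecutive sections.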